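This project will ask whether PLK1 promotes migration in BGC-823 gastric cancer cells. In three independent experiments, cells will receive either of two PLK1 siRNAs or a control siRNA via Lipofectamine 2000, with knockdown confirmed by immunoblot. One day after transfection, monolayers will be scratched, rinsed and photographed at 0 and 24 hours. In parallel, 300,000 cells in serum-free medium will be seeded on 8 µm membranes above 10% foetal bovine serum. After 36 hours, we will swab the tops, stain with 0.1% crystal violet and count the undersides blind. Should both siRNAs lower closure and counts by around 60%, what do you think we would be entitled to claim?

You could claim that PLK1 knockdown reduces wound closure and the number of cells recovered beneath the membrane, but not that PLK1 promotes migration.

PLK1 is essential for mitosis. Depleting it typically arrests cancer cells in a rounded state within a day or two, and many then die. Your scratch spans 24-48 hours after transfection, and the transwell runs to about 60 hours, so both coincide with that arrest and death. Meanwhile, control cells can divide roughly once or more, including after crossing into serum. Those differences could produce a 60% reduction without any direct role in motility. Agreement between two siRNAs doesn't help, because both will cause the same on-target arrest.

To test migration, track individual living interphase cells by time-lapse imaging soon after knockdown. Add a transwell assay of roughly 6-8 hours with equal viable cell numbers, and measure cell number, mitotic index and apoptosis in parallel. Slower movement in healthy interphase cells would support your claim.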